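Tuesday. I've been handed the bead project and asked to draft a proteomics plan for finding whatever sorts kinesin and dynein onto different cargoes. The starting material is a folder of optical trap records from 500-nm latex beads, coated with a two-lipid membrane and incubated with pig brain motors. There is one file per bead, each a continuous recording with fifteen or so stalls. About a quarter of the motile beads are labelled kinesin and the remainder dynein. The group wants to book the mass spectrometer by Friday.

One continuous file per bead means that each was probably examined in just one orientation. At this diameter, under a tenth of the surface can reach the microtubule, so fifteen matching stalls tell me only what was engaged there. Beads that all carry both motors could produce this folder. I need to know that sorting exists before hunting for its cause.

I can't rely on lipid diffusion, as a motor should cross the patch in around ten milliseconds and needs hundreds or more to bind. That explanation is uncertain, but I can test directly for reversals, keeping the bead size unchanged.

First I'll hold a bead on a polarity-marked microtubule, allow about 45 seconds for activity, and score several stalls. Next comes the essential part. I'll lift it clear of the track and coverslip and switch the trap off briefly, following it as it tumbles. Then I'll retrap it, return to the same microtubule, and score again. I'll repeat this, marking "both" once it has clearly stalled each way.

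The first placements put p, the plus-ward probability, near 0.25. Complete sorting predicts no reversals. If every bead has both motors, 2p(1−p), or about 38%, should flip on the first retest. Before calling any bead single-motor, I want pⁿ + (1−p)ⁿ below 0.05, which means eleven active placements. This assumes similar beads and independent placements.

As a cross-check, I'll inhibit dynein with ciliobrevin. If kinesin is hiding on the minus-ward beads, motion should turn plus-ward while the motile fraction holds. I'll avoid kinesin tail peptide, which may lock kinesin onto the track. I'll also tug any arrested bead with the trap, since a stuck one can't show that a motor is absent.

For now I'm relabelling the files by direction only. The booking waits until I know whether any beads stay one-way.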